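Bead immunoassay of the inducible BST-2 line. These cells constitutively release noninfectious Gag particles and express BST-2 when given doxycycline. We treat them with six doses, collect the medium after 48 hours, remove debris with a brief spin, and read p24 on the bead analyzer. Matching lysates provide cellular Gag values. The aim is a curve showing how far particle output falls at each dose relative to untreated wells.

Build the curve from pelleted p24.

1. Spin equal volumes at 23,000 g for three hours, because free antigen may dominate the bead signal once particles are tethered.
2. Confirm that pellet and supernatant amounts sum to input, because losses mimic restriction.
3. Divide untreated by treated pellet p24, each normalized to cellular Gag. Whole-medium ratios are probable minimums: 5–8-fold can mean roughly 20–40-fold in particles.
4. Compare pellet/input across doses to check for this bias here, since not every lab finds it.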